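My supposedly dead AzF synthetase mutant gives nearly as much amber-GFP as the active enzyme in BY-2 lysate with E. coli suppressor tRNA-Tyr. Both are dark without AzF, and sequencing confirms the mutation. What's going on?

Most likely the lysate is charging the tRNA for you. BY-2 lysate can suppress amber codons with AzF and this tRNA without any added synthetase, probably because a plant synthetase accepts the analogue. That signal also needs AzF, so your mutant may really be dead. Ordinary readthrough or charging with tyrosine would also show up without AzF, so neither fits.

The quickest test is to omit the synthetase while keeping AzF and tRNA. On the same plate, include a no-tRNA control and threefold dilutions of both enzymes over about a thousandfold range, reading kinetically if possible. If you express the synthetase in the lysate, dilute its template instead.

If the no-synthetase well is as bright as the mutant, a shared component accounts for the signal. Check whether the tRNA plasmid also encodes the synthetase, as many suppression vectors do, and whether the lysate was supplemented or made from an engineered line. Then swap in fresh reagents and a tRNA-only template. A signal that persists and still requires the tRNA points to host charging. Mass spectrometry can confirm the residue, though not which enzyme loaded it. Some AzF may appear as aminophenylalanine, 26 Da lighter.

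If the no-synthetase well is dark or clearly below the mutant, activity comes with your mutant. With micromolar enzyme and a long incubation, a few percent of normal activity can give nearly full yield, and the offset between the curves estimates how much you have. Suspect carryover first if the proteins shared nickel resin, a desalting column or a concentrator, since sequencing cannot detect that. Sanger reads can also miss a few percent of parental plasmid. Retransform, pick a single colony and purify with new consumables. If the clean prep still works, the mutation is leaky. Substitutions in the amino acid pocket or a single catalytic residue often leave some activity, so combine changes in both conserved ATP-binding motifs.

Keep the no-AzF control, but credit either enzyme only when it reproducibly exceeds the no-synthetase well. If that background is near the maximum, lower the AzF or tRNA template until a gap opens, then compare enzymes at a concentration where the active one gives about half its maximum increase.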